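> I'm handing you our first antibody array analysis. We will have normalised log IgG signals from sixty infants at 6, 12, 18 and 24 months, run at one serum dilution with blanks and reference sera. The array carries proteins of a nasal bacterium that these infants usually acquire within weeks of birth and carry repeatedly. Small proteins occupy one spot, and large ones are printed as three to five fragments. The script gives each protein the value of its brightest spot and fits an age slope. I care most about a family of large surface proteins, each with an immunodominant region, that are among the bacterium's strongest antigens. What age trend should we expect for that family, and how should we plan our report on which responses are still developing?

Repeated carriage and a maturing immune system suggest that IgG against this family should climb steeply. For the fitted slope to show that, more antibody must produce more signal on a spot, and that spot must be the one the script selects.

Maternal IgG could raise the first sample and flatten the trend, but it has largely waned by six months and would hardly explain flatness from twelve months onward. Late exposure is unlikely, given acquisition within weeks of birth. Background and run drift are covered by blanks and reference sera. Taking the maximum of several spots inflates large proteins somewhat, but that sampling advantage mainly affects their level.

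The identity of the brightest spot matters more. In this family it will nearly always be the fragment carrying the immunodominant region. These are among the strongest antigens, and the infants have had months of exposure before the first sample, so that fragment may already be near its ceiling at six or twelve months. At a single dilution, the ceiling could be saturation of the spot or scanner, or a true early plateau. Meanwhile, antibodies to the other fragments could rise severalfold without ever overtaking it, and the script would discard that whole change. A weaker, single-spot protein would show its rise freely, inviting the false conclusion that it is still developing while the large family has finished.

The best prediction is therefore a high and nearly flat family trend under the current script, with increases more likely on the dimmer fragments. Confidence is moderate, since early saturation is a risk inferred from the design and has not yet been observed.

The report should rest on age slopes fitted to each fragment separately, accounting for repeated samples from each infant, with dominant and remaining regions shown side by side. Spots crowding the top of the signal range, judged against the brightest reference signals, should be labelled unresolved at this dilution. A protein with reliably rising fragments should be reported as still developing, even if its brightest spot never moves.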